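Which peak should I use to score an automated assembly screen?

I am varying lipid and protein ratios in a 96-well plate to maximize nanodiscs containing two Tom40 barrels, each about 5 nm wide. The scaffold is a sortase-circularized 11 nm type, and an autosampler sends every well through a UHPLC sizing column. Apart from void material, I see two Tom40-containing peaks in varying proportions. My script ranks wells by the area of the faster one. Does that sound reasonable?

Your script may be selecting for single barrels. A sealed scaffold cannot stretch to admit another Tom40, so lipid has to make way. The two-barrel disc can end up more compact and come off the column later.

Your bilayer is about 11 − 2 = 9 nm wide, and a pair needs 10 nm, which implies an oval. The lipid count is roughly 2(A − nP)/0.6, where A is the area within the belt, n is the number of barrels and P is each footprint including the pore, with areas in nm². With A = 64 and P = 20, it falls from around 150 to 80 before any deformation. Tom40 adds little outside the membrane to compensate, so score the slower peak for now.

Don't calibrate against single Tom40 in a smaller scaffold, since it could share a retention time with your pairs.

This reversal has little direct evidence behind it, so validate once before ranking the plate. Scale up a well, isolate each peak and count pores in cryo-EM class averages. Calibrated densitometry should agree, with one Tom40 per scaffold molecule indicating two per disc.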